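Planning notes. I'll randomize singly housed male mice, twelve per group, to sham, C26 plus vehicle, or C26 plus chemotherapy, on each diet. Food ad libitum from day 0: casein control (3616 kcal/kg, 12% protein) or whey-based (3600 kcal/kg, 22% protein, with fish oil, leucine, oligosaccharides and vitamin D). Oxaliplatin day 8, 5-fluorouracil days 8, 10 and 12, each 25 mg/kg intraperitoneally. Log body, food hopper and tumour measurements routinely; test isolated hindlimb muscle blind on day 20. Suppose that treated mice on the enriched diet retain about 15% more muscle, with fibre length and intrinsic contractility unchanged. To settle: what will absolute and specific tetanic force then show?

Absolute tetanic force should be about 15% higher in treated mice on the enriched diet than in treated mice on the control diet. Specific force should be essentially the same in both.

Maximal force depends on how much contractile material acts in parallel, which is captured by physiological cross-sectional area. I'll calculate that as muscle mass divided by the product of fibre length and density, about 1.06 g/cm³. With fibre length unchanged, 15% more mass gives 15% more area. With intrinsic contractility unchanged, each unit of area produces the same force, so total force rises in proportion and dividing by area cancels the gain. As a rough illustration, an extensor digitorum longus of 1.50 mm² producing 300 mN would compare with one of about 1.73 mm² producing 345 mN. Both come to about 200 kPa. Force per milligram will match too.

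Could the extra weight be water or fat, leaving absolute force flat and specific force lower? That would mean less force per unit of tissue, contrary to the unchanged contractility I'm supposing. It would also take substantial oedema or fatty infiltration confined to one diet group, which I have no reason to expect from twenty days on diets of almost identical energy density.

For the measurements, I'll set each muscle to optimal length, stimulate supramaximally at a frequency on the force plateau, and keep bath temperature constant. I'll report mass, absolute force and specific force together, with the mouse as the unit and confidence intervals on the diet differences, since twelve per group won't give exactly 15%. The sham groups will show how much of the lost strength has been spared.

Higher absolute force with unchanged specific force would be a real functional benefit: the muscles are stronger because more working tissue has been preserved.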